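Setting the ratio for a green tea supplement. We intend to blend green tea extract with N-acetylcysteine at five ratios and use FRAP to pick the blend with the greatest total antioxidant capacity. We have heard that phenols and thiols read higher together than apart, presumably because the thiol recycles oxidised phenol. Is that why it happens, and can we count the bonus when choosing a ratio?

The effect itself is well established in prepared mixtures, including gallic acid with N-acetylcysteine. Expect about double the phenol's signal with two thiols per phenol, and close to five times in an extreme pairing. It requires free thiol, since binding the thiol with mercury(II) abolishes it.

That does not identify the reaction. Your explanation resembles one hypothesis, in which thiol adds to quinones and redox cycling drives overoxidation. It could equally be that the phenol carries electrons from thiol to iron, exposing real capacity that FRAP normally overlooks. On neither account does a high reading demonstrate more phenolics or a better supplement.

1. Run FRAP on the extract, on cysteine at the planned thiol level, and on both at those same final concentrations. This shows how far tea follows the simpler mixtures. An excess of more than about 10% over the sum disqualifies plain FRAP.
2. Do not try to rescue it with an N-acetylcysteine blank. The extra signal arises only in the mixture, so it survives subtraction.
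3. Measure totals by CUPRAC, which is additive within 5% for prepared mixtures with small thiols. Combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM neocuproine and 1 M ammonium acetate with 2 mL of sample, wait 30 minutes and read at 450 nm.
4. If you also need the tea phenolics alone, add 2.5 moles of mercury(II) acetate per mole of thiol before the FRAP reagent. Half an equivalent masks incompletely, and going beyond 2.5 clouds the solution. The salt is highly toxic, so keep it away from product and send residues to hazardous waste.
5. Repeat the cysteine spike in whichever assay you adopt, to establish that the remedy holds for your extract.

Since the aim here is total capacity, leave the FRAP bonus out and choose the ratio from the checked CUPRAC readings.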